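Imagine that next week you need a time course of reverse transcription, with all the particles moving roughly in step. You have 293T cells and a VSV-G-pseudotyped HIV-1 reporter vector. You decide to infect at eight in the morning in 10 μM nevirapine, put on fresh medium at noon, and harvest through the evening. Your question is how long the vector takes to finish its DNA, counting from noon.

Now, nevirapine binds reversibly, so you'd expect the enzyme to get going at noon, perhaps even with a burst. What actually happens after four hours at that concentration is that cDNA synthesis stays suppressed. Starting the pulse an hour or two after infection doesn't get you out of it, either. Your clock would be running while the reaction was still held back.

Why? We don't know. You can speculate about off-target effects or something the cell does to the virus. You should also take leftover drug seriously, because you added about a hundred times the inhibition constant. Leave one percent behind and you're still near that constant.

So before the big experiment, measure the restart. First, infect four sets of wells. One gets no drug and shows you normal synthesis. One stays in drug and shows you a sustained block. The remaining two get your pulse.

Second, at noon, give one pulsed set a single medium change and wash the other several times.

Third, harvest all four sets at noon, two and four o'clock, and measure late cDNA by qPCR.

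Fourth, and this matters most when you read the plot, ask when the cDNA begins to rise. Don't go by how high it ends up. Particles may decay while they wait, so even a punctual restart can give you less DNA.

If recovery is poor, you can try more washing, less drug or a shorter pulse, though I can't promise that any of them speeds things up. With less drug, confirm that you still have enough of a block, because inhibition depends on dose and affects late products more than early ones.

Then decide. If both pulsed sets take off promptly, count from noon. If only the washed set does, write the washes into your protocol. If neither does, change the dose or duration and repeat the check before you run that time course.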